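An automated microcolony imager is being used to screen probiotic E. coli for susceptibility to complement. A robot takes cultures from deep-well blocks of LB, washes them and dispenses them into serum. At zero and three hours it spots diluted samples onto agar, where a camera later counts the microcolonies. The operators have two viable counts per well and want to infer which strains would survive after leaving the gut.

The usual analysis treats the count ratio as a constant of the strain, which ignores how the cells were grown. With average division rate g and killing rate k, N(t)/N(0) = exp[(g − k)t]. Both rates depend on the cells' incoming state, so changing the medium can flip the sign of g − k. Death after LB can become multiplication after M9 glucose, whatever instrument does the counting. Therefore, load blocks with both media and use the larger ratio. Since evidence that M9 mimics the gut is limited, confirm where feasible with uncultured fecal cells from singly colonized mice.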